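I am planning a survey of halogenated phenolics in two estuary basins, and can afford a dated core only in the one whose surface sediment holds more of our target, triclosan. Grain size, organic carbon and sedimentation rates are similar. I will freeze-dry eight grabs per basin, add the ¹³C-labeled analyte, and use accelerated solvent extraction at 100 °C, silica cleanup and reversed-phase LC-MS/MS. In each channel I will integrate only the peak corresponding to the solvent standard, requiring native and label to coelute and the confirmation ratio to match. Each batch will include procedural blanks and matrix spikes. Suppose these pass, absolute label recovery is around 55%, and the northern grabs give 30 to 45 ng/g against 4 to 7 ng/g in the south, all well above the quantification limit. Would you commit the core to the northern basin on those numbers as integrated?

The 55% recovery is the least comfortable number, but your label goes in before extraction. Whatever triclosan is then lost in the hot cell or on the silica, the label is lost in the same proportion, and their ratio survives. A carbon-13 label also coelutes with the native compound, so it shares any ion suppression. With everything well above the quantification limit, you can afford that loss of signal.

Could integrating just one peak miss part of your target? Triclosan is a single structure, with no family of isomers to sum, and its neutral and ionised forms interconvert too quickly to separate on the column. If an extract shifted or distorted the peak, the label would follow. Methyl triclosan and other transformation products will be excluded, but you are choosing on the parent compound. In the other direction, an interference would have to match both retention time and confirmation ratio throughout the northern grabs, which is unlikely. Contamination from soaps and other products is a real hazard with triclosan, but your blanks pass, and stray contamination would hardly sort itself by basin.

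The label cannot fully correct for aged residue that stays bound to the sediment while a fresh spike comes off. That could make the absolute concentrations somewhat low. To erase your ranking, however, extraction would have to be over four times less effective in the south just to bring its highest value, 7 ng/g, level with the lowest northern value of 30. Similar grain size and organic carbon leave little basis for such a difference. Those similarities, with the matching sedimentation rates, also make it unlikely that you are merely seeing finer mud or less dilution. And eight grabs per basin with no overlap are hard to blame on patchiness.

Yes, I would commit the core to the northern basin on the numbers as integrated. They cannot tell you what lies at depth, but I am very confident about which surface sediment holds more triclosan.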